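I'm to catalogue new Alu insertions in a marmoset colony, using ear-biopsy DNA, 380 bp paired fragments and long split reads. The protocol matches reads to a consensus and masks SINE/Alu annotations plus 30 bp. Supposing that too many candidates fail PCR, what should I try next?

I could demand more reads, but my mask covers just one label and a short margin. Errors from related sequence, or from evidence spanning that margin, are systematic and can be well supported.

In humans, the culprits are 7SL RNA loci, which resemble Alu but are labelled srpRNA, and normal pairs reaching into reference Alus. Marmosets have both sequences, so I suspect that my catalogue would be inflated in the same way.

I'd plot candidate density against distance to each annotation, split by evidence type, and see whether the PCR failures fall in the peaks. My starting fix would exclude all calls within 200 bp of 7SLRNA entries, and pair-only calls within one measured fragment length of an Alu. Uniquely anchored long split reads would be exempt from the wider Alu mask. After adjusting both widths to cover any peaks, I'd run PCR on a fresh random set from each caller.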